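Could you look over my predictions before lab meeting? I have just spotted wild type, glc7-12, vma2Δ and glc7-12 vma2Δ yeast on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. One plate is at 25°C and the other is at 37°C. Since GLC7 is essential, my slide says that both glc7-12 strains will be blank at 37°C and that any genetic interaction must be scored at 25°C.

Change the slide, because your pH 5 medium suppresses the temperature sensitivity of glc7-12. At 37°C, predict clear growth of that single mutant, although its colonies may be smaller than those of wild type. The strain that should grow very poorly is glc7-12 vma2Δ. At 25°C it should look like vma2Δ, so scoring only the cooler plate would miss the interaction.

The evidence for this suppression is qualitative and limited, so start a control today. Spot glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. If the mutant grows at 37°C only with buffer, the medium is responsible. If it grows on both media, check the stock and the incubator.

Then score the warm pH 5 plate by expressing each strain's growth as a fraction of wild type. Multiply the two single-mutant fractions to get the value expected without an interaction. A double mutant well below that value has a synthetic defect. Confirm it with independent spores isolated at 25°C, and verify that the vma2Δ strains grow poorly at pH 7.5.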